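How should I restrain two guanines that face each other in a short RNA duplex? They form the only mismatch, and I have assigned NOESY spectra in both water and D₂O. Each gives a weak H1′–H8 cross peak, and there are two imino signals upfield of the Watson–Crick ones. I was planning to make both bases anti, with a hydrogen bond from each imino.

**Best answer:** Start instead from a Hoogsteen pair swapping between syn–anti and anti–syn. Exchange can broaden away the strong NOE expected of a syn base, and its exposed imino can remain visible, so neither observation establishes your model. Bond only the anti guanine's imino.

To test this, replace one guanine with N1-methylguanosine, trapping that residue syn, and record an aromatic carbon–proton correlation spectrum. Look for its C8 roughly 4 ppm downfield of helical anti values. If you trapped an existing state, the syn imino should vanish while the others barely move.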